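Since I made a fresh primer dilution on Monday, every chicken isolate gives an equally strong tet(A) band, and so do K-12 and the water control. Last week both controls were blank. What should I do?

Your new primer dilution is probably contaminated with tet(A) amplicon or positive DNA, possibly from the water used to make it. Discard both, and treat every result since Monday as invalid.

Make another dilution from the stocks using unopened water and filter tips, on a bench cleaned with 10% bleach, with pipettes that never handle PCR products. Run just two water blanks, K-12 and a known positive.

If the negatives are blank, repeat the isolates. If the band persists, replace the master mix, and then reorder the primers, since the stocks themselves may be contaminated. If only K-12 stays positive, prepare its DNA again, along with any samples extracted beside it. Freezing small primer aliquots will limit the next accident to one tube.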